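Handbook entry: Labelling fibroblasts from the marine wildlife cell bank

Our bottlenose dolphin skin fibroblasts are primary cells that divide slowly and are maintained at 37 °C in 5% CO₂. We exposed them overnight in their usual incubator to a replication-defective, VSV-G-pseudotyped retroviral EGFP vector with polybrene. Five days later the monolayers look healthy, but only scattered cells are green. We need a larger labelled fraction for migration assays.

Sparse fluorescence arises when few particles reach the cells or few complete the steps leading to integration. In reptile cells grown near 26 °C, the cool incubation can itself limit a mammalian vector, and the remedy is 12–20 hours at 37 °C during infection. These dolphin cells were already at 37 °C, so keep their usual temperature and troubleshoot normally.

1. Titre the batch on a permissive line at biosafety level 2, because storage and thawing can reduce activity.
2. Infect at about 40% confluence, because conventional retroviral vectors need dividing cells.
3. Start with 2 mL per well of a six-well plate, using equal parts filtered supernatant and complete medium. Add 4–8 µg/mL polybrene to help particles attach.
4. Include vector-free wells with and without polybrene to reveal reagent toxicity.
5. Replace the medium after 16 hours to limit that toxicity.
6. Score at three days and again at five to seven days, since expression can lag in slowly dividing cells.
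7. If labelling remains sparse, concentrate the vector to supply more particles per cell.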